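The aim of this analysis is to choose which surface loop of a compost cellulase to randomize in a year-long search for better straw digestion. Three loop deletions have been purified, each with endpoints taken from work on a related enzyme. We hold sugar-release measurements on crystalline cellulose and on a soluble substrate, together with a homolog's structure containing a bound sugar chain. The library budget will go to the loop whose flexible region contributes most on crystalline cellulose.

Before ranking, we will map every deletion endpoint onto the structure and flag nearby sugar contacts. Losing one hinge contact could make a dispensable loop rank first and misdirect the library. Retained activity on soluble substrate would not exclude this.

For each loop, we will build an interior deletion sparing flagged residues, add each suspect back singly to the original deletion, and mutate it to alanine in intact enzyme. Active interior deletions and add-backs with an impaired point mutant will indicate a hinge effect. We will rank only folded interior deletions, by the enzyme needed for equal conversion across a thousandfold titration.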